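A sample whose parts can move keeps rearranging after I put it away. Today's reading gave an example. Over many months at −80°C, apolipoprotein F slips off the LDL particles that carry it in plasma. Anyone assaying only those particles underestimates what was bound, because the label describes an arrangement that has since dissolved. That bears on my next job.

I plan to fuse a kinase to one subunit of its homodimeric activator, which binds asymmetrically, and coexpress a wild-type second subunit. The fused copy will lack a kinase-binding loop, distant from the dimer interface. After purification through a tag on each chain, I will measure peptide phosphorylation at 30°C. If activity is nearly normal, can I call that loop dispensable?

My label also records a noncovalent assembly at one moment. With time, such assemblies can dwindle while new ones accumulate. The unfused subunit is my apolipoprotein, and kinase contacts may be helping to hold it on. The difference is that, once loose, it could pair into wild-type dimers and activate the kinase, making an essential loop look unnecessary. Adding up peaks won't correct that.

In tethered GTPase complexes, a deletion outside the dimer interface can release such dimers, which probably mask the defect. For my kinase this is a suspicion. I'll gel-filter cold, assay promptly, and examine every construct by size exclusion with multiangle light scattering in assay buffer at 30°C. Normal activity will show dispensability only if the mutant remains one species of the correct mass.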